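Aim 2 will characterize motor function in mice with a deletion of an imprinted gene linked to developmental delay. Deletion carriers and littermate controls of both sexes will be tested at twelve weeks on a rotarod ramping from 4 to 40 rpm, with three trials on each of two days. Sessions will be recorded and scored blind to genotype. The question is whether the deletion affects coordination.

Rationale: Carriers could fall early because they hold on poorly once they stop keeping pace. Fall latency alone would invite a mistaken finding of incoordination, while terminating trials at the first passive rotation would conceal the deficit.

Outcomes: Every trial will continue to a fall or 300 seconds and yield total duration, rotation count, walking time and remaining time. Walking time will end at the first complete passive rotation, or at the trial's end when there is none. Remaining time will be total duration minus walking time. Capped and rotation-free trials will be flagged.

Statistics: Each outcome will enter a repeated-measures model with genotype and sex. We will present the total genotype difference as the sum of its walking and remaining components, bootstrapping animals if zeros are common.

Interpretation: A walking deficit will be considered consistent with impaired coordination. A deficit confined to remaining time, with fewer rotations, will suggest reduced ability or motivation to cling, prompting weight and grip comparisons. Walking will be declared spared only if its confidence interval excludes a prespecified meaningful reduction.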